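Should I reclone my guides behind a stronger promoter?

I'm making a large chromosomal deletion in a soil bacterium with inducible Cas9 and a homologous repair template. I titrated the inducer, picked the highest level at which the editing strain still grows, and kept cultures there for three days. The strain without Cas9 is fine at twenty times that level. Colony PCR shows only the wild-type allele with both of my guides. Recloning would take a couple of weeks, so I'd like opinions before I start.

Best answer: Change the Cas9 induction first. Extra guide is unlikely to help if Cas9 is scarce, and it may well be at a dose chosen to allow days of growth. Cells can often survive much more for a short time.

Grow them uninduced under selection, wash, and give them roughly five times the growth-arresting concentration for one generation, staying within what the Cas9-free strain tolerates. Omit selection for any marker that repair removes. Then let them recover on inducer-free plates. Verify candidates with primers outside the homology arms, and sequence the product.

A rescued guide may still be inefficient, so screen about 3/p colonies for a 95% chance at frequency p, or 300 to catch a 1% event.

This approach has limited evidence behind it. Check it by running a few pulse strengths beside your current condition and a no-inducer culture, scoring both survival and confirmed deletions. It won't fix poor repair, a saturated promoter or a truly inactive guide, but you can try it with the strains you already have.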